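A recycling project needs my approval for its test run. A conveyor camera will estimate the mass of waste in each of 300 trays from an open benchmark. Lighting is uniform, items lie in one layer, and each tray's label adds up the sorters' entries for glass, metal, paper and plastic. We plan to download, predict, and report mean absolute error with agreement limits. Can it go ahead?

Every "true" value here depends on several separate acts of recording. One gross mistake among them survives the addition, and squaring the residuals lets it swamp everything else.

If a kilogram of glass were entered as ten, the camera would seem 9 kg short. That tray alone would add 30 g to mean absolute error and lift a 100 g standard deviation above 500 g. We might abandon a good camera. I don't know that this benchmark has such slips, but the plan wouldn't tell them from camera failures.

I'll approve it with a plausibility audit placed ahead of prediction. We'll examine extreme totals, compare each material's weight with its usual range, verify the sums, and view flagged trays. We'll repair only independently evidenced mistakes, keep truly heavy loads, and log anything excluded as beyond repair. If labels change, the report must show original and corrected scores together, with the number of trays affected.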